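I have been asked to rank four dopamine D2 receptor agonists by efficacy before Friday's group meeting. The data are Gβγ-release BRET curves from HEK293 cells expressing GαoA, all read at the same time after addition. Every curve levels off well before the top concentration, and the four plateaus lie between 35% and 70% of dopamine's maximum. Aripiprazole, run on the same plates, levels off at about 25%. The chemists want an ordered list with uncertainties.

My first question is whether plateau height can distinguish these compounds. D2 often couples to GαoA so efficiently that a little receptor activation saturates the sensor. Even very weak agonists then reach 95-100% of dopamine's maximum, and I would need a less amplified readout, such as Gαi1 activation, to rank them.

The sign of that would be a known weak partial agonist matching dopamine. Here aripiprazole reaches only a quarter of the maximum on the same plates, and all four compounds level off well below the top. The sensor has room to show their differences, so the ordinary analysis is right.

I will subtract vehicle, normalise to each plate's dopamine maximum and fit logistic curves with free plateaus. Then I will rank the mean maxima across independent experiments, give confidence intervals and mark any pairs that cannot be separated. EC50 values will go in their own column.

Saturation in this assay varies between labs, so anyone repeating the work should check the aripiprazole control in their own cells.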